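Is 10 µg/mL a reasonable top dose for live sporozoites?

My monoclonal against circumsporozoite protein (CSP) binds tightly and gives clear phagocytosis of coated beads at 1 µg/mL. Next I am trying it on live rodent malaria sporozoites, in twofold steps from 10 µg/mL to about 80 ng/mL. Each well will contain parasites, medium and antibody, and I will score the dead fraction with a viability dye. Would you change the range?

Dropping to low ng/mL could make you wrongly conclude that your antibody cannot kill. That reduction makes sense when moving from beads to neutrophil uptake of live sporozoites, which can need far less antibody than beads suggest. Your wells have no phagocytes, and you are measuring direct killing, which generally takes hundreds of ng/mL to several µg/mL or more.

Keep your series. Run untreated and isotype controls for the same length of time, include heat-killed parasites to verify the dye, and extend upward if killing is still increasing at the highest dose.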